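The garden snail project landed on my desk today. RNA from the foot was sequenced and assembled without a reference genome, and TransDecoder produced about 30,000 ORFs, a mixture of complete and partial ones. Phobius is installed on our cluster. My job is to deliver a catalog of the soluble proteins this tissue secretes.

My first instinct is to keep whatever gets a signal peptide call, but that trusts every predicted start. If TransDecoder picked an earlier methionine or read from the transcript's edge, a real signal peptide sits too far inside and may be scored as a membrane helix. Even "complete" ORFs can have this fault.

I therefore need two passes. The first covers everything, partials included. For the second, I take negatives whose helix starts in the first 70 or so residues, walk upstream from the helix to the first methionine I meet, and delete everything before it. If there is none, I log the ORF as unresolved. Only sequences that gain a signal peptide on rerunning join the positives, and only then do I remove proteins that still have helices.

I have no established error rate, and 70 is a guess. Plotting rescue frequency against helix position will show whether to look further in. Because truncated anchors can pass too, I will flag rescues and compare their starts with those of homologs.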